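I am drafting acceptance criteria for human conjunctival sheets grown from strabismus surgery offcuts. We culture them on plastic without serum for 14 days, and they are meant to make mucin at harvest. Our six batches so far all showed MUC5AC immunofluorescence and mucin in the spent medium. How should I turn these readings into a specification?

Build the specification around MUC5AC transcript and full-size protein. Your present readings can stay positive when the first is undetectable and the second almost gone, perhaps because old granules remain. Under your conditions, expect batches to fail.

For each new donor, freeze dispase-isolated epithelium at the start, since the first week brings much of the decline. Take sister sheets on days 7 and 14, discarding the original tissue, and write in three requirements.

1. MUC5AC mRNA must remain quantifiable, normalized to CYC1, ATP5B, RPL13A and TOP1 and reported relative to the starting cells. A negative counts only when those genes and the starting target amplify.
2. Reduced lysates must show a clear MUC5AC smear from about 500 kDa upward, quantified per microgram loaded. Bands at 100–200 kDa do not qualify.
3. Both measures must hold between harvests, as must stored and secreted mucin, assayed separately with UEA-1 per total cell protein. Keep collection windows identical.

There are no validated thresholds, so derive minimum levels from pilot donors and allowable drops from variation between sister sheets. These requirements do not cover grafts supplying progenitors that mature later.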